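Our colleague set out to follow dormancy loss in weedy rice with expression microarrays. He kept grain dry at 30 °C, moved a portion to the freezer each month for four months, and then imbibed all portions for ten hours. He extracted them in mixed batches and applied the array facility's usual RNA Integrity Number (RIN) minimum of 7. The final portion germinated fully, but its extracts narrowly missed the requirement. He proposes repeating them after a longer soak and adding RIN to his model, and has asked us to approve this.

**Review.** The repeat is unlikely to help. Several months of warm afterripening can take roughly two units off RIN without reducing germination, and the deficit can persist through days of cool imbibition. A longer warm soak would also change the stage being sampled. The difference lies in the input RNA, so it matters for arrays just as it does for sequencing.

First, plot RIN against storage time. If unstored controls are intact and the final replicates agree at around 6 or a little above, retain them as showing a treatment effect. Investigate technique if controls are poor, replicates scatter or values fall far below 6. The shape of the decline is not established, so do not assume it is linear.

Next, agree on a lower limit with the facility and use one labeling protocol that tolerates it for every array. Leave RIN out of the main model, because it could absorb the storage trend being sought.

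Finally, add cold-incubated seeds from the first and last portions. If equally low-RIN groups differ in how far they diverge from their controls, degradation alone is a poor explanation, though individual probes may still be affected.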